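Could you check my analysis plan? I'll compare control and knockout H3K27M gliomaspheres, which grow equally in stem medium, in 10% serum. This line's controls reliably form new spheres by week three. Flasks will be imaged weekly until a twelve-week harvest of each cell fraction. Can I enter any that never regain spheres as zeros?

Many would worry that the knockout is simply unfit, but its normal growth in stem medium answers that.

A zero can also mean that observation ended before a slow response began. Yeast that are ceasing to grow, for example, deliver dye to their vacuoles hours late, for unknown reasons, so routine timing misses its arrival. In your system, stopping during the early flattening and death would score capable controls as failures, hence the need for four to five weeks.

That mistake needs a tight deadline, and you will watch four times as long as your controls require. Enter the zeros and compare counts as planned, with no extension. Keep your harvest by fraction, since adherent controls can silence the factor.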